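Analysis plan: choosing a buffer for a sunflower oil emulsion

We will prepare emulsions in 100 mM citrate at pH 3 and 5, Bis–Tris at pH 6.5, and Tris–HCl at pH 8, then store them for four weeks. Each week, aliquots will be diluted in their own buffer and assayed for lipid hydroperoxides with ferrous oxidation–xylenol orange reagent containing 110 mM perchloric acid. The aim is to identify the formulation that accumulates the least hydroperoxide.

**Rationale.** Reading all formulations from one curve assumes that they produce equal color per unit of hydroperoxide. However, buffer and pH change this assay's response even when the acid is in large excess. For cumene hydroperoxide, Tris–HCl at pH 10 gives about 1.5 times the signal of pH 8 with our acid strength, and about twice with 440 mM. The dependence is known for that compound in our three buffer types, so we will determine its size for a lipid hydroperoxide. Otherwise, a buffer that weakens the color could appear to protect the oil, and replicate emulsions would all repeat the mistake.

**Response check before storage.**

1. We will freshly dilute linoleic acid hydroperoxide to the same concentration in all four buffers, in triplicate. The concentration will read well above the blank and within the linear range.
2. We will assay all tubes with a single reagent batch and subtract from each the blank made with its own buffer.
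3. We will divide each mean by the mean in our calibration buffer, Bis–Tris at pH 6.5. For this project, we will accept ratios from 0.95 to 1.05 as agreement.

**Calibration.**

4. Buffers that agree will share one blank-corrected curve, for this reagent and hydroperoxide only.
5. Each remaining buffer will receive its own standard series, made from the batch used for its emulsion, at the same strength and pH. This is the logical first remedy, although its performance in these emulsions is untried.
6. We will fit only the linear region and calculate concentration as (blank-corrected absorbance − intercept) / slope, multiplied by the dilution factor.

We will not interpolate corrections from pH, because pH alone does not predict the response across different buffers.

**Decision.** After converting every reading with its assigned curve, we will subtract each formulation's starting concentration and select the one with the smallest increase.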